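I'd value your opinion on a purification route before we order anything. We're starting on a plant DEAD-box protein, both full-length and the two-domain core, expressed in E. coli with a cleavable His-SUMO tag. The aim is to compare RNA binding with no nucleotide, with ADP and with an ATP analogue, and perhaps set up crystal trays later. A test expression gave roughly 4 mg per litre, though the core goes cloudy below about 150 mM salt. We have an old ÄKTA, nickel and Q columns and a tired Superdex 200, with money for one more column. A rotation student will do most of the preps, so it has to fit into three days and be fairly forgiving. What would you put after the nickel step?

I'd buy a 5 ml heparin column and run it after tag cleavage, with the Superdex last. Your main risk is bound E. coli RNA, which would distort all three binding comparisons. Heparin helps displace it, usually separates off the SUMO and protease, and concentrates the protein.

On day one, lyse two litres' worth of cells in 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP. Wash the nickel column with 10 to 20 volumes containing 1 M NaCl to strip RNA, return to 500 mM, and elute with 250 mM imidazole. Add Ulp1 at about 1:500 by mass and dialyse overnight at 4 °C against 300 mM NaCl. Leave out RNase, as traces would haunt the binding assays.

On day two, dilute to about 200 mM salt just before loading the heparin, and run a gradient to 1 M over 15 to 20 volumes. Use 200 mM buffer in pump A and at least 150 mM salt in the diluent, so that the core never meets low salt. In practice, dialysing against 250 mM and loading directly is the most forgiving version to try first. Keep every flow-through until the gel is done.

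On day three, run the Superdex in 20 mM HEPES, 300 mM NaCl, 5% glycerol and TCEP, then flash-freeze small aliquots. Clean the column and test it with a standard beforehand. If it's poor, heparin fractions will probably do for binding, and you can borrow a better column for crystallography.

Before freezing, look for an A260/A280 of about 0.6, since much above 0.7 suggests leftover RNA or nucleotide. Check both constructs, because a helicase core may keep nucleotide through nickel and overnight dialysis even when the full-length protein is clean, which would spoil your no-nucleotide condition. Yours may well lose it on the columns. If the ratio is high, dialyse against fresh 300 mM salt buffer until it levels off near 0.6, and test for RNA if it won't fall.

The core may bind heparin weakly without its tails. If it flows through, pass it back over nickel to remove the tag and protease, then through your Q column at about 250 to 300 mM salt, where RNA sticks and the protein should pass. I'd choose a new Superdex instead only if that route already gives clean protein.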